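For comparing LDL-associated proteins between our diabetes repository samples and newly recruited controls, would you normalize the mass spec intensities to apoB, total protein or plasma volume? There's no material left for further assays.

I'd normalize to apoB, since each LDL particle carries one copy, giving you relative cargo per particle. Total protein shifts with contamination, and plasma volume mixes composition with LDL concentration and recovery.

The bigger problem is that diabetes is confounded with sample history. Storage and freezing can change which proteins isolate with LDL, and no normalization separates that from disease when only the cases were archived. ApoF, for example, leaves LDL over months to years in plasma at −80 °C, so it could look falsely depleted in your cases. With the existing data, I'd do the following:

1. Build the apoB reference from several consistently detected peptides, avoiding those containing methionine or known glycation sites. Analyze log2 ratios, adjusting for age, sex and statin use where possible.
2. Repeat with median normalization as a sensitivity check.
3. Within the repository group, test each hit against storage time, thaw count and methionine oxidation, remembering that diabetes can also increase oxidation. A flat trend won't exclude an effect of the first freeze or a loss that is already complete.
4. Check albumin, apoA-I, hemoglobin and platelet proteins for differences in purity or handling.
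5. Look for associations with recorded HbA1c among cases, which would support a disease link.

If the repository has comparable data from nondiabetic participants, use those as controls. Otherwise, report the hits as exploratory differences between archived cases and new controls.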